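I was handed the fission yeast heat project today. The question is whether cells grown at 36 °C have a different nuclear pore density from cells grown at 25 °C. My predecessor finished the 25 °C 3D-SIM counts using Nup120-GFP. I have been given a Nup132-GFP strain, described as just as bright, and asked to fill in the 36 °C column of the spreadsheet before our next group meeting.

If my column came out lower, what could I conclude? I would have changed the temperature, the tag and the imaging day at once. Both proteins sit in the Y complex, but neither that nor their brightness makes their counts interchangeable. Nucleoporin markers can disagree reproducibly for reasons that are unresolved. I couldn't even conclude that my tag was defective.

So I need my own wild-type Nup132-GFP baseline at 25 °C, from independent cultures. I'll image the Nup120-GFP strain beside it, because the evidence on these offsets is too narrow for me to guess a size or direction.

Every 36 °C session will also include Nup132-GFP at 25 °C. I'll pick cells at the same cycle stage, freeze the spot detection settings after inspecting them, and divide counts by convex hull area. Each density then gets divided by that session's 25 °C Nup132-GFP mean.

Those ratios, replicate by replicate, are what I'll present. If we want confirmation, I'll run Nup120-GFP at both temperatures and see whether its ratios agree.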